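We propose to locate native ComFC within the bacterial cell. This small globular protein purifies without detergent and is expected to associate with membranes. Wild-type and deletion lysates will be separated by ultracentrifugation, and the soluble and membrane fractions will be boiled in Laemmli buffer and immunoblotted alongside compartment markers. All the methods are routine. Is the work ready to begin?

Review: The proposal assumes that each fraction reports the same contents after heating as before. Heat can eliminate a sensitive minority and spare the rest. Digested lactoferrin, a milk protein, can likewise lose much of its antibacterial strength when digestion is stopped by heat, possibly because some fragments aggregate.

Here the markers could look perfect while ComFC goes unseen in the very fraction that holds it. Although the evidence is limited and the mechanism unproven, boiling in SDS can erase this protein's band, soluble and compact as it is.

Please add a comparison before fractionating. Sonicate both strains on ice with protease inhibitors and add reducing sample buffer. Blot equal aliquots kept at room temperature for 10–15 minutes or at 95 °C for five. Then prepare every fraction by the treatment giving the strongest wild-type-specific band.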